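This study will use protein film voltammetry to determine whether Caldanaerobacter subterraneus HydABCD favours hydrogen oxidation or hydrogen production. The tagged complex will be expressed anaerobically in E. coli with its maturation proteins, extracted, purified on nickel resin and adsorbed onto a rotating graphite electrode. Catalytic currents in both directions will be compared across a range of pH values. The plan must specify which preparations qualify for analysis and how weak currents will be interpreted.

The natural first choice would be to extract with B-PER, accept any preparation that looks pure, and attribute weak currents to poor adsorption. However, HydABCD prepared that way purifies while retaining only a few percent at most of the dye activity available after protected sonication, and little or no hydrogen evolution. The damage perhaps reflects detergent action, oxidation or cofactor loss. Purity will therefore not qualify a sample.

Eligible preparations will follow the complete sonication procedure. Cells from 5 L will be suspended in 50 mL of 50 mM Tris-HCl, pH 7.5, containing 150 mM NaCl, 25 mM imidazole, 1 mM DTT, 2 mM FMN, lysozyme and DNase I. Sonication will run at 20% amplitude for 40 minutes, alternating 5-second pulses and 5-second rests. Buffers will be nitrogen-saturated, and pellets, suspensions and extracts argon-flushed.

Hydrogen-dependent benzyl viologen reduction per milligram will be measured before and after purification, against nitrogen controls. Weak currents from dye-active enzyme will prompt work on the film. Only sonicated preparations with confirmed solution activity will enter the calculation of catalytic bias.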